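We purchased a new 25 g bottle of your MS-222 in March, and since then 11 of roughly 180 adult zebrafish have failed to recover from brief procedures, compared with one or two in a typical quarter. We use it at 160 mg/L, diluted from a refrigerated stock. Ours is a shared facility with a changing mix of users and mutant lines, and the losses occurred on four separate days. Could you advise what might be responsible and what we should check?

The first thing to check is bath pH, since MS-222 can sharply acidify fish water even at your standard dose.

- Measure the working bath and buffer to pH 7.0 to 7.5 with sodium bicarbonate.
- Remake the stock to exclude a weighing error or deterioration, and store it dark.
- Compare users across the four days. Batch dosing can overexpose fish, so treat them singly and recover them in aerated water.
- Check whether losses cluster by line, age or tank, as some mutants and unwell fish may need less. Adult dopamine β-hydroxylase (dbh) null homozygotes often die at 160 mg/L, so use 80 mg/L for any group that may contain them, including ungenotyped fish.

If nothing stands out, compare fresh, buffered solutions from this bottle and another lot on a few healthy wild types, timing induction and recovery. Should ours perform differently, set it aside and send us the lot number and results.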